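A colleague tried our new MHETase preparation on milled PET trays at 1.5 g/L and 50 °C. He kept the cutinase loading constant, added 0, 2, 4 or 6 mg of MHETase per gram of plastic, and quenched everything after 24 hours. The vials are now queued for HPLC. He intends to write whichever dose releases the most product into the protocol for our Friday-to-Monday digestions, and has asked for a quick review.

Screening for one day and carrying the winner into longer runs is common practice, but it assumes that the ranking stays put. Free MHETase can hinder the cutinase immediately, even at the smallest dose, while its removal of inhibitory MHET becomes valuable only later. His screen could therefore favor no MHETase, despite cleaner TPA in the mixtures, when a middle dose would lead from about the second day.

I recommend repeating it with MHETase-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. He should withdraw aliquots at 12, 24, 36 and 48 hours and, above all, at his actual harvest of about 72 hours.

For each aliquot, he should calculate the reaction's total moles of TPA, MHET and BHET, multiply by 192.2 g/mol and divide by the PET mass charged. Dividing this conversion by the matching cutinase-only value shows when, if ever, each mixture climbs above one. The Monday ranking should set the protocol.

Not every group sees this reversal, so he should establish it for our enzymes and reproduce the chosen dose in a second series.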